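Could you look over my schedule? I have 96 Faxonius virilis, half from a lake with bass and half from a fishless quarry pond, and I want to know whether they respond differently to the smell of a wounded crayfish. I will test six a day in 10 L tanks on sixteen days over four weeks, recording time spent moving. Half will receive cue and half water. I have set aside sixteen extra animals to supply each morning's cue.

You need only three of those sixteen. Daily donors would add cue variation to your population comparison, whereas one frozen mixture should last all four weeks.

1. Choose three donors, with both sexes represented. After ten minutes of chilling, kill them by splitting the midline, using no chemical anesthetic.
2. Section each through both claw palms and three abdominal joints. Wash all ten faces with 10 mL of water apiece.
3. Combine and filter the washings. Put twenty 15 mL tubes straight into a −20°C freezer, which gives you four spares.
4. On each testing day, bring one thawed tube to 150 mL. Use it within about 3.5 hours and throw out the rest.
5. Test both populations daily. Observe for five minutes before and after releasing 20 mL within about 5 cm of the animal, supplying food odor both times. Exclude animals with under 30 seconds of baseline movement.

Frozen cue has not worked in every lab. Confirm early that yours reduces movement proportionally more than water, and watch whether that gap narrows over the weeks.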